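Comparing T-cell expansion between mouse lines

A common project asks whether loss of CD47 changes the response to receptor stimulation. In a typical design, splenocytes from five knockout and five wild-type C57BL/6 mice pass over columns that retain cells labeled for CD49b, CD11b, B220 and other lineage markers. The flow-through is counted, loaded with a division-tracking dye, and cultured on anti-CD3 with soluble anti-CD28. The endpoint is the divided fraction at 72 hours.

The flow-through consists of whatever the antibodies failed to recognize. Besides T cells, it includes immature NK cells that express NK1.1 and CD122 but lack CD49b, CD11b and B220. These are more abundant in CD47-deficient spleens, so equal counts give knockout wells fewer T cells. They also proliferate in the cultures, probably using T-cell IL-2, and knockout NK cells proliferate more. The essential precaution is to identify the cells in both genotypes at both ends of the experiment.

1. Reserve a sample of each preparation before dye loading, with unfractionated spleen as a guide for the NK gate.
2. After Fc blocking, stain for viability, CD3, CD4, CD8 and NK1.1. Spare channels can carry CD122 or NKp46, which must replace NK1.1 in strains such as BALB/c. CD49b cannot reveal the escaped cells.
3. Record CD3+, CD4+ and CD8+ frequencies among all live singlets.
4. Using that same denominator, compare CD3−CD4−CD8− cells and their NK1.1+ subset between genotypes. Investigate a sizable NK1.1-negative remainder, which may contain precursors or other lineages.
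5. Divide the intended T-cell input by the CD3+ fraction. For 80,000 T cells at 80% purity, plate 100,000 live cells. The contaminants are still present.
6. Where carryover is unequal, consider sorting CD4+ and CD8+ cells or supplementing the cocktail with anti-NK1.1, which also removes NKT cells and misses NK1.1-negative precursors. Process both groups alike and measure purity again.
7. Repeat the panel at 72 hours. Because stimulated cells lose surface CD3, analyze division in NK1.1-negative CD4+ and CD8+ populations.

Finally, compare this result with the ungated value, (1 − f) × T + f × C, where f is the harvest contaminant fraction and T and C are the divided fractions of T cells and contaminants. Gating leaves any influence on neighboring cells intact, so verify genotype effects with purer cultures. Evidence is limited, the remedies are untested, and cocktails vary, making your own carryover measurements necessary.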